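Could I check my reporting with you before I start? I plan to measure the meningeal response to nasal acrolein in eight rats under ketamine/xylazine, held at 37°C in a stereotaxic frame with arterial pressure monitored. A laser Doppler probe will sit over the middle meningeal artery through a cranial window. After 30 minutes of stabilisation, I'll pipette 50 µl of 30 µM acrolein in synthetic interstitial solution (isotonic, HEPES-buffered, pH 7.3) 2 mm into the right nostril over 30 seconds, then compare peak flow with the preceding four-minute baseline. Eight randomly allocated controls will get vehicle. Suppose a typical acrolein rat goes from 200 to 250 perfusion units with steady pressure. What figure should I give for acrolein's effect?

Let's follow the dose first. We deliver 1.5 nmol of acrolein, some of which evaporates, drains backwards or reacts with mucus thiols before reaching trigeminal endings. Those losses affect the dose at the nerve, but our claim concerns the applied solution, so fresh, capped dilutions are enough. Far too little is available to plausibly dilate the artery through the circulation.

Next, the liquid itself touches the mucosa, so could pipetting trigger the reflex? To explain our result, it would have to raise flow by something approaching 25%. A gently delivered, isotonic, neutral solution under anaesthesia probably contributes a few percent at most, as a rough estimate. Our vehicle rats measure exactly this, along with drift and the upward bias from picking a peak.

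Finally, the probe converts red cell movement into arbitrary units, so we divide by each rat's own baseline. Steady pressure argues against a passive rise in flow.

We therefore get (250 − 200)/200, a 25% peak increase in meningeal blood flow over baseline. Report the group mean beside the vehicle mean, giving their difference and its confidence interval as the acrolein-specific effect. That should be close to 25 percentage points, less whatever small rise vehicle produces.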